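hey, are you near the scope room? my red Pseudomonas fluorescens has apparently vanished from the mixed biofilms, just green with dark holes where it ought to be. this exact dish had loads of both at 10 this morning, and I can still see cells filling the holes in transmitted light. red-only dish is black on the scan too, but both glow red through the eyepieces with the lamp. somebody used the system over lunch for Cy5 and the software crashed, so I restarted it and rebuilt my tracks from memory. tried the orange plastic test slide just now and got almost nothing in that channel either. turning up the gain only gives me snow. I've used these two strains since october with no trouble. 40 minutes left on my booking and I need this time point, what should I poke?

I can't come over, but poke the red track's light path first. Your cells glow through the eyepieces and the test slide fails on the scan, so the strains are fine, and it's probably a leftover Cy5 setting or a slip in the rebuilt track.

The fastest fix is to open this morning's raw image and hit Reuse, Apply Settings or your system's equivalent. Any good file since October will do. Try it on the orange slide, with the gain back down to normal.

If that fails, compare the track with that file's metadata. Check that it uses your usual laser, probably 561 or 543 nm, rather than 633 or 640. Make sure that laser is actually switched on in the laser panel, since the crash may have left it off and reloading settings may not wake it. Then check that detection covers roughly 580 to 650 nm, that the main dichroic matches the laser, and that the right detector is enabled with the pinhole near 1 Airy unit.

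To narrow it down, watch the slide from the side during a red-only scan, without looking into the beam. No illuminated spot points to the laser, shutter or dichroic, while a glowing spot with a black image points to detection. If the laser won't start, call the facility staff now, and leave power cycling to them because it could eat your booking.

Give this ten minutes, then collect green and transmitted light stacks regardless. The holes will give you a rough map of the red strain, though not a reliable volume. If there's a camera, take lamp images of both colours too. You can also preserve the time point by fixing a spare dish in 4% formaldehyde for 15 to 20 minutes, rinsing gently with PBS and keeping it cold and dark, as fluorescent proteins usually survive that. Message the next user now to ask for an extra quarter of an hour.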